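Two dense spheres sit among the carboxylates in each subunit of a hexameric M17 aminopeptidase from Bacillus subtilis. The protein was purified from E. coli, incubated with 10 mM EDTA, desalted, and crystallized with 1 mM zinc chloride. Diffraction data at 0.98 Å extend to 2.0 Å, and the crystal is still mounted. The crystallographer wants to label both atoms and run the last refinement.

Ordinary density counts electrons, so Mn²⁺ (23) resembles Zn²⁺ (28) at 0.8 occupancy. This matters because host manganese can outlast EDTA and zinc addition at both sites, at an unknown frequency. Anomalous peaks follow occupancy times f″, and both elements give them near 1 Å. Dividing one crystal's peaks at two wavelengths cancels occupancy. Across zinc's edge, peak(1.305 Å)/peak(0.98 Å) is therefore approximately 0.5/2.5 = 0.2 for zinc and 2.1/1.3 = 1.6 for manganese. Measure this ratio before finalizing the model. Since other metals also rise, confirm by fluorescence, where manganese emits at 5.90 keV and zinc at 8.64 keV.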